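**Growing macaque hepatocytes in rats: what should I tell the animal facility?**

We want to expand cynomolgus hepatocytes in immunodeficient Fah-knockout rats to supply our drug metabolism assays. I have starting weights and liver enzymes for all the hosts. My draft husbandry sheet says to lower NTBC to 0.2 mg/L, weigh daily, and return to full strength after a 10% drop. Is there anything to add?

**Best answer:** Add a fixed rescue date. These rats can suffer severe liver injury with little weight loss, and even 0.2 mg/L kills if continued. Beginning a week before transplantation, repeat 7 days at that dose and 4 days at 5 mg/L. Don't stretch it, as nine-day phases can cost half your hosts. Weight loss or illness should only bring rescue forward or prompt a humane endpoint. The schedule rests on limited experience with human grafts, so first check survival, enzymes and fibrosis over several cycles in a few untransplanted rats.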